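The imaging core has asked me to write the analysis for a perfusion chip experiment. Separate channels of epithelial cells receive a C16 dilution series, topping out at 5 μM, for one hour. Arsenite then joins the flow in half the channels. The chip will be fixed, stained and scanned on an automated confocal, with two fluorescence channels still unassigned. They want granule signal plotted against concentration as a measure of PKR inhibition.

Each spot the scanner finds is thought to arise when mRNA leaving polysomes exceeds the proteins available to keep it soluble. My curve could therefore reflect protein supply as well as signaling. At the top dose, C16 can wipe out most granules without any fall in eIF2α phosphorylation, even though arsenite relies chiefly on HRI. It also relocates HuR and TIA-1 to the cytoplasm, much as actinomycin D does. Delivering it by pump gives me no reason to expect otherwise.

I will request HuR and phosphorylated eIF2α for the spare colors, with endogenous YB-1 marking granules. My script will output two main values per cell. One is mean nuclear HuR divided by mean cytoplasmic HuR. The other is total granule area × (mean granule intensity − surrounding cytoplasmic intensity).

I will plot these against each other and flag doses whose ratio falls below vehicle, including in unstressed channels. I do not know what the lower doses will do. A correlation would not prove causation, but I will label the curve "granule suppression" and request a direct PKR activity measurement.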